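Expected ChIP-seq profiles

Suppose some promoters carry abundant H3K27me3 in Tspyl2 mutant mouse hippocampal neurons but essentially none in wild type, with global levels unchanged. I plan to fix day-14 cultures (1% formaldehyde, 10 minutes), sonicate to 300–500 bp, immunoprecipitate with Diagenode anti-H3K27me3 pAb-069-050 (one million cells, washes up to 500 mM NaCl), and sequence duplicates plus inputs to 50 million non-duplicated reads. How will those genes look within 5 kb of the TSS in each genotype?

The signal at each promoter reflects how often its nucleosomes are recovered by the antibody, relative to input. An abundant mark in one genotype and essentially none in the other should give a large contrast, and 300–500 bp fragments with 50 million non-duplicated reads provide ample resolution and depth across a 10 kb window.

One concern is that the antibody could also bind H3K27me2 or H3K9me3, which lies in a similar ARKS sequence. To obscure the difference, these promoters would have to carry abundant off-target marks in wild type, and the antibody would have to recover them nearly as efficiently as H3K27me3. An established ChIP antibody with washes up to 500 mM NaCl is much more likely to show only weak cross-reactivity. That could lift the baseline slightly, but would not erase a contrast between abundant and absent.

Normalization is another consideration, because scaling to total reads can conceal a genome-wide change. Here global levels are unchanged and only some promoters gain the mark, so ordinary depth normalization is appropriate without a spike-in.

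Those genes should therefore show clear H3K27me3 enrichment over input in both mutant replicates, typically as a broad domain spanning several kilobases around the TSS, possibly with a dip at the nucleosome-depleted start site. In wild type, the same windows should be low and nearly flat, close to input. Ordinary Polycomb targets, such as the Hox clusters, should be similarly enriched in both genotypes.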